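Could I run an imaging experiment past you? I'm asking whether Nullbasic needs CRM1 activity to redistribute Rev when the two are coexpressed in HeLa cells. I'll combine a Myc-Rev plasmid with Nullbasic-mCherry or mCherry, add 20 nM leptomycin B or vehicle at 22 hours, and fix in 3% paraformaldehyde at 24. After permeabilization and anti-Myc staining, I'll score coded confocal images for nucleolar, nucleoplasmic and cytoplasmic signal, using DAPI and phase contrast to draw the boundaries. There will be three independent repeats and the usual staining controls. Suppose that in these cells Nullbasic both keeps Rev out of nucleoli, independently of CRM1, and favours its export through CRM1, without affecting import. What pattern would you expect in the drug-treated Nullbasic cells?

Leptomycin B covalently blocks CRM1's binding groove for export signals while leaving import running. Rev shuttles quickly, so two hours at 20 nM should trap most of it in the nucleus. Could Myc-Rev expressed alone behave differently from viral Rev? Its import, nucleolar targeting and export signals work without other viral components, and every arm uses the same construct, so that shouldn't alter this comparison.

Under your assumptions, the drug removes Nullbasic's export effect but leaves the nucleolar exclusion. I'd expect Rev to lose most of its cytoplasmic signal and accumulate in the nucleoplasm, with nucleoli appearing as dim holes. Drug-treated mCherry controls should keep their bright nucleolar Rev.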